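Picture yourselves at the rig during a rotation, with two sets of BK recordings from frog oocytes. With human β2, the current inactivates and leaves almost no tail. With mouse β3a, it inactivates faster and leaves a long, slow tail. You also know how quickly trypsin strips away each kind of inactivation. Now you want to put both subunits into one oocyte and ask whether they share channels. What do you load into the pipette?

Most of you would say half and half. You would then record something very like β2 alone. Is β2 simply blocking first? No, because β3a is two to three times quicker. β2 competes better, for reasons that remain unexplained.

So tilt the contest. Match β2 to α, and load four, eight, twelve and twenty-four times as much β3a, with the same stocks and the same batch of cells.

Then think of an exchange rate. Each unit of β2 RNA is worth s units of β3a RNA, so doses Q2 and Q3 buy a β2 fraction of p = sQ2/(sQ2 + Q3). Expect s around four or higher, but fit it, and make that one rate serve every mixture.

Now digest your patches, and plot steady current as a fraction of its final value. Call the surviving fractions of β2 and β3a domains a and b, each given by exp(−t/τ) from its own control. Sharing predicts [1 − pa − (1 − p)b]^4. Staying apart predicts p(1 − a)^4 + (1 − p)(1 − b)^4. Fit all four curves at once, adjusting only s, and see which model misses systematically. If you change species or expression system, measure the exchange rate again.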